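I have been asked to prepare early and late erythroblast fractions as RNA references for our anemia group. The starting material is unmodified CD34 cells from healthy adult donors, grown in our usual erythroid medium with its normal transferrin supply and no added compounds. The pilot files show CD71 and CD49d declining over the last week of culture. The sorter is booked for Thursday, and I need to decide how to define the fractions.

The question for me is whether low marker levels really mean late cells in this material. They may not when heme synthesis is impaired or iron builds up. CD71 and CD49d can then decline together in immature cells, and I would have to rank cultures by morphology and avoid sorting on those markers. My cells are unmodified, come from healthy donors and have an ordinary iron supply. The usual calibration holds, so I will sort by flow.

1. I will harvest on a day when the pilot files show both early and late populations, so that each donor provides both fractions from one culture. I will count the cells and check viability first.

2. I will stain for CD235a, CD71 and CD49d with titrated antibodies, adding a viability dye and a cell-permeant DNA dye. Single-stain controls will set compensation, and fluorescence-minus-one controls will help me place the dim boundaries.

3. At the sorter, I will exclude debris, doublets and dead cells, then select nucleated CD235a-positive cells. The DNA dye and scatter will help keep reticulocytes and extruded nuclei out of the late fraction.

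4. I will define early cells as high in CD71 and CD49d and late cells as reduced in both. Leaving a gap between the gates will limit overlap, and I will use the same settings for every donor.

5. I will collect into chilled tubes, rerun a small portion of each fraction to check purity, and lyse the rest promptly for RNA. Donors will remain separate as biological replicates.

6. I will record the harvest day, gates, purity and RNA quality with each sample, so the group knows exactly what it is using.

The tubes can be labeled as early and late erythroblasts on the strength of their surface phenotype. Thursday's booking can stand.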